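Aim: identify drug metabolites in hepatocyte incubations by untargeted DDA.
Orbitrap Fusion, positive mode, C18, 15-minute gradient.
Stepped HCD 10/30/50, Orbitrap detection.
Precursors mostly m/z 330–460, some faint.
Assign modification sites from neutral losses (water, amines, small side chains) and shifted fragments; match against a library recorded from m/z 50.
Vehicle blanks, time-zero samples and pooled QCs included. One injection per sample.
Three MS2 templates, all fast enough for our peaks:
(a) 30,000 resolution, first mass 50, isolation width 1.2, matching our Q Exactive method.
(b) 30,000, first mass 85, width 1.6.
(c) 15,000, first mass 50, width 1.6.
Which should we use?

Losses of water, amines and small side chains from precursors at m/z 330–460 put much of the useful evidence at roughly m/z 250–440. Those ions have to be recovered even from faint metabolites, with no second injection. Since all three templates are fast enough, the lower resolution of (c) buys nothing useful.

That leaves (a), with its cleaner isolation and full library coverage, against (b). Is starting at 50 free of cost? First mass also influences the RF settings used to trap and transfer fragments. Settings that accommodate very light ions confine heavy ones less effectively. Starting at 50 puts these precursors at about seven to nine times the first mass, whereas 85 puts them at about four to five and a half times. The wider span risks weakening precisely the neutral-loss ions needed for assignment, though results on this effect differ between labs.

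Doesn't the Q Exactive method show that 50 works? It does for that instrument, but the Fusion routes and traps ions differently, so identical settings need not give identical transmission. I cannot tell how large the loss would be, although faint precursors have little signal to spare. Blanks and pooled QCs would not expose it, because they would share the same bias.

What does 85 sacrifice? Fragments between 50 and 85 disappear, including some diagnostic amine ions. However, the loss of a small neutral amine is read from the heavy fragment left behind, which remains in range. The library also remains usable over the shared interval, and larger shifted fragments will usually carry more of the positional information.

The 1.6 window admits somewhat more interference than 1.2, but it still largely excludes the neighboring isotope of a singly charged precursor and may help transmit weak ions. That is an acceptable trade.

Use (b), and restrict library scoring to m/z 85 and above so that unrecorded fragments do not count as mismatches.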